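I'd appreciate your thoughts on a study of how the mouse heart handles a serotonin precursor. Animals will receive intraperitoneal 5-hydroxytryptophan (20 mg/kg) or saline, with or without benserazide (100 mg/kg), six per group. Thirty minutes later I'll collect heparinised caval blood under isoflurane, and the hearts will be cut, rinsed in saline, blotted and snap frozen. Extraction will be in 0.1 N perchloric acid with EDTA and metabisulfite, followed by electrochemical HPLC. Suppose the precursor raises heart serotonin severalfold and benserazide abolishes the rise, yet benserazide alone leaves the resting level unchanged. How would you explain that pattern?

The natural explanation is that aromatic L-amino acid decarboxylase converts the injected precursor to serotonin, and benserazide blocks that step. Supplying 5-hydroxytryptophan bypasses the rate-limiting hydroxylase, so serotonin can rise quickly. Resting serotonin is largely already made and stored, so stopping synthesis for half an hour should barely change it.

Platelets deserve a thought, since rinsing leaves some blood in the vessels. Roughly, mouse blood holds a few micrograms of serotonin per millilitre, so a few percent residual blood could contribute around 0.1 micrograms per gram, an appreciable share of a low cardiac baseline. However, all groups are rinsed alike, and platelets begin with a large store accumulated over days. To explain a severalfold rise in the whole heart, that store would itself have to increase at least severalfold in thirty minutes. That is unlikely, and your caval samples will show how much blood serotonin actually moved. A steady platelet contribution would instead shrink the apparent fold increase, and it would also be insensitive to brief benserazide treatment.

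The straightforward interpretation therefore holds, with benserazide's body-wide action leaving open how much of the conversion occurs within the heart itself. The rise is newly made, decarboxylase-dependent serotonin, while the resting level reflects a slowly turning over store, probably including platelets, that needs no fresh synthesis on this timescale.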